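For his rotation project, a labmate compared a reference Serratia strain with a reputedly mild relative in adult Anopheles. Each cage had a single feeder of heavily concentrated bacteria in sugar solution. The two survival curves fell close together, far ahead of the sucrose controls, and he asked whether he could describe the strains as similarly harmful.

Curves like these can arise when the suspension is the only drink, adding water restriction to infection. Controls are spared because their sugar provides clean water. Hosts of a mild strain can lose many more days, pulling the curves together.

He should repeat every treatment with a separate, constantly available sterile water feeder, keeping matched cages without one and checking gut loads in both. Subtracting each unwatered median survival from its watered counterpart will show whether the strains benefit unequally. That check matters because the effect is not established in Anopheles.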